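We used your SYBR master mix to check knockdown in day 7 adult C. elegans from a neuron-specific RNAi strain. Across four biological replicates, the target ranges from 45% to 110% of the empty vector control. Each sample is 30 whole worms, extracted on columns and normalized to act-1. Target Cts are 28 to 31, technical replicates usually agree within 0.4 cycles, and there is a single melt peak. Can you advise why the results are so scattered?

The likeliest cause is that whole-worm RNA is a poor readout of neuronal knockdown. Neurons contribute only a small share of the RNA, so if your target is also expressed elsewhere, variation in those tissues can swamp even a strong knockdown. Your range spans about 1.3 cycles, well beyond your technical spread, and that agreement and the single melt peak make the master mix an unlikely cause. Check the expression pattern in CeNGEN or WormBase first. If it's broad, a result as low as 45% could reflect noise or RNAi outside neurons.

Next I'd suspect input and normalization. Thirty old worms give little RNA, their cuticles lyse unevenly, and act-1 can vary with age and leftover eggs or larvae. Use 100 to 200 adults free of progeny, disrupt them by bead beating or repeated freezing and thawing in TRIzol, and reverse transcribe equal amounts. Normalize to the geometric mean of two or three references, such as cdc-42, pmp-3 and Y45F10D.4, after checking their stability.

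Contaminating template also matters at Cts of 28 to 31. Treat with DNase, wash the worms well, and keep the amplicon outside the RNAi fragment, since bacterial plasmid and dsRNA can amplify with the same melt peak and mask knockdown. Finally, the RNAi itself may vary, so use fresh cultures and 1 mM IPTG plates, transferring worms every two days.

The quickest check is to rerun your existing cDNA with the extra references, alongside no-RT controls from the same RNA. If the scatter shrinks, act-1 was the problem. A no-RT signal within about five cycles of the sample indicates meaningful DNA contamination. Also compare the four empty vector samples with each other, as similar scatter there points to sampling or preparation.

If the target is broadly expressed or the scatter persists, measure it directly in neurons, using an endogenous fluorescent tag or smFISH in about 20 worms per condition. If your strain uses rab-3p::sid-1, score the intestine too, since that promoter can turn on there from about day 5 of adulthood and might add gut knockdown to your day 7 samples.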